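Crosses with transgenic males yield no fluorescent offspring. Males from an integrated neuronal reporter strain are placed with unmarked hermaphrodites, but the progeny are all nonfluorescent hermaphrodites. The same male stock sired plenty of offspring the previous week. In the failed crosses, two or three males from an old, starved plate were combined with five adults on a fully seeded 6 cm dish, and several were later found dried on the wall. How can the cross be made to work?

Most likely the hermaphrodites never mated, and you are seeing their self progeny. Successful mating gives about half males among the cross progeny, so their absence points to failed mating rather than a silent reporter. Old, starved males mate poorly, and on a full lawn your few males had little chance of finding a partner before wandering up the wall.

1. Recover the male stock first. Chunk it onto fresh food and pick L4 males as they appear, usually within two or three days at 20°C. Hold them overnight on food so that they are vigorous young adults.
2. Make mating plates with just 10 to 20 µl of OP50 in the center, dried and grown overnight. A spot under 1 cm across keeps the animals together and away from the edge.
3. Put 10 to 12 males with three or four L4 hermaphrodites, which will not yet have laid self progeny. Avoid carrying over eggs or larvae, and set up two or three plates.
4. Leave them at 20°C for 24 to 36 hours, then move each hermaphrodite to her own plate.
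5. Score about three days later. Plates with many males mark successful matings. Pick fluorescent L4 hermaphrodites from these, as they are certain to be cross progeny and still unmated.

Check the fathers for fluorescence before you start. If the reporter is on the X, only daughters will inherit it, and if the fathers are heterozygous for an autosomal insertion, only half the cross progeny will.

If the starved plate yields no new males, heat shock L4 reporter hermaphrodites at 30°C for five to six hours and collect males from their offspring. Alternatively, cross N2 males to reporter hermaphrodites and use the fluorescent sons, which often mate better.

To keep males on hand, set up a small maintenance cross once or twice a week, because they quickly dwindle in a selfing population.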